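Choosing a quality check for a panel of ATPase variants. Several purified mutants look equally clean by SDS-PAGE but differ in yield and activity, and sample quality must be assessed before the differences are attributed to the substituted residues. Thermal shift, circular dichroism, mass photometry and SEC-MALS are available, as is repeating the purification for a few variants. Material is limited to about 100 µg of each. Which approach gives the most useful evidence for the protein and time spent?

I'd run thermal shift on the whole panel, with and without nucleotide. It takes an afternoon and about 20 µg per variant, and reports on both stability and nucleotide binding.

First spin each sample and take a UV spectrum. In nucleotide-free buffer, A260/A280 well above 0.6 suggests retained nucleotide or nucleic acid, while signal at 320 to 340 nm suggests aggregates. Either can distort your concentrations and specific activities.

Use 2 µg per 20 µL well with 5× SYPRO Orange, heating from 25 to 95 °C at 1 °C per minute. Run triplicates with no nucleotide, 1 mM ADP and 1 mM ATPγS or AMP-PNP, in matched HEPES buffer with magnesium. Include wild type and protein-free controls.

A wild-type-like melt and nucleotide shift in an inactive mutant support a specific functional defect. High starting fluorescence, a broad transition or a melting temperature more than about 5 °C lower makes the sample suspect. A normal melt without a shift suggests impaired binding or an already occupied site. None of these measures the active fraction.

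I'd use the other methods selectively:

- Mass photometry is the best addition for an oligomeric ATPase and needs under 1 µg. Weak assemblies dissociate at nanomolar concentrations, so try wild type first.
- Repeat purification is the real test of whether a difference belongs to the variant or the batch. Do it for the two or three variants your conclusions depend on, alongside wild type. For an AAA-ATPase, split the cells and purify with and without 1 mM ADP throughout, matching final ADP in the assays. Purification nucleotide can create or hide a defect despite ATP in the assay. Your enzyme may be unaffected, but a defect seen both ways is more securely due to the substitution. For other ATPases, add nucleotide if it stabilised them.
- SEC-MALS is better for aggregation and assembly at micromolar concentrations, but one run could consume 50 to 100 µg, so save it for the new preps.
- Circular dichroism helps when the dye gives unreadable curves, but costs around 30 to 50 µg and misses subtle defects.

If you have a Walker B mutant, purify it alongside. Its residual activity estimates the contaminating ATPase background, which a clean gel cannot exclude.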